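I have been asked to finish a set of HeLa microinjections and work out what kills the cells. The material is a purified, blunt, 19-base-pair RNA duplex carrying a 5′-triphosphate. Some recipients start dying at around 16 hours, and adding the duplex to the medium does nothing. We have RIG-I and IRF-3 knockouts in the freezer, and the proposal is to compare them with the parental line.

Do I need an endosomal arm here? I would with long dsRNA, which activates PKR, drains cFLIP and lets TRIF signalling kill even after cytoplasmic injection. This duplex has only 19 base pairs, too few to activate PKR or TLR3 efficiently, and its triphosphate end and late, partial killing fit RIG-I and interferon.

I will keep the proposed comparison. I will inject all three lines, include buffer and dephosphorylated duplex controls, and film beyond 24 hours. Protection in both knockouts would support the usual RIG-I interpretation.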